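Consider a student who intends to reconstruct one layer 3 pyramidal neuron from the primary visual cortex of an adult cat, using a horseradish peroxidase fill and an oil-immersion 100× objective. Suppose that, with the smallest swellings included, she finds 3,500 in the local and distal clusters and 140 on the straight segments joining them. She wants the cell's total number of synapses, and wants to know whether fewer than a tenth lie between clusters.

Question 1. Why would 140 overstate the synapses between clusters?

Answer. On the linking segments of these neurons, roughly one swelling in two is a bulge with mitochondria but no vesicles. Her objective reveals swellings without resolving synapses, so she counts both kinds. Cluster boutons, by contrast, are nearly all synaptic.

Question 2. How should she convert her counts, and which result is most affected?

Answer. She should keep the 3,500 cluster boutons at about one synapse each and scale the 140 by 0.4 to 1. That yields 56 to 140 linking synapses, with 70 the first single value to try. The linking estimate varies by a factor of 2.5, while the total, 3,556 to 3,640, shifts by only about 2%.

Question 3. Does she need serial electron microscopy?

Answer. No. It is needed when the conclusion changes across the range, and her between-cluster share stays far below a tenth, at 1.6% to 3.8%. She should report about 3,600 synapses, of which 56 to 140 lie between clusters.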